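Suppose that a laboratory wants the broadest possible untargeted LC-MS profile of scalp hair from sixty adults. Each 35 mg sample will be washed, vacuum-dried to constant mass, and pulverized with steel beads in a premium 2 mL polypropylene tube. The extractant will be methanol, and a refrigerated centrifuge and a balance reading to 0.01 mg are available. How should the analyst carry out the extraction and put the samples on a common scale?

Hidden moisture is the familiar threat to comparing hair by weight, but drying to constant mass has dealt with it.

Less obvious is that the grinding takes place in a container much softer than the grinding medium. In any such arrangement the container wears, and worn plastic contributes soluble material to an organic liquid placed in it later. A method that records everything will record this material too.

Here the steel beads scratch the polypropylene, and methanol added to the same tube would extract contaminants from it, premium grade notwithstanding. The profile would gain peaks that don't belong to hair, and could lose genuine ones through ion suppression. The analyst thus has a choice of losses. Extracting in place keeps all the powder but risks signals that no blank correction can restore. Changing tubes sacrifices some powder, which a balance can account for.

The solution is to transfer the powder dry, and only then add solvent. It is tipped into a clean, tared tube and weighed, with the beads and any adhering residue left behind. It then receives 1 mL of methanol and an hour of sonication on ice, and a fixed volume is taken after centrifuging. Blanks undergo milling and a mock transfer.

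The common scale is intensity divided by transferred mass. If, for example, 28 mg of one sample reaches the clean tube, its intensities are divided by 28. Dividing by the starting 35 mg would understate them all by a fifth.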